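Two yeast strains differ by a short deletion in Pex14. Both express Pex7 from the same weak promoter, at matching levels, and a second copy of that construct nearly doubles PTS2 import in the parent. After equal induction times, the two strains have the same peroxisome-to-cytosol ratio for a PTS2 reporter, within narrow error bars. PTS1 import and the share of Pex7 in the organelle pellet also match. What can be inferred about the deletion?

Let C be the amount of carrier, k the deliveries each molecule makes per unit time, and S the rate at which cargo becomes available. In a simple model, delivery J is capped by either supply or carrying capacity:

J = min(S, kC).

With equal cargo production and induction time, the fluorescence ratio rises with J. A mutation that slows entry or recycling changes k to fk, where f is below one.

If fkC still exceeds S, both strains deliver S, and f drops out of the measurement. This is how abundant Pex7 can hide a defect, and in that case one must lower C and retest.

Here, however, adding Pex7 nearly doubles import, so the parent already operates where J = kC. Because C matches between strains,

J(mutant) / J(parent) = fkC / kC = f.

Equal ratios therefore imply that f is close to one, and the matching pellets give no sign of trapped carrier. The ordinary comparison stands without further depletion. Report the difference with its confidence interval, and conclude that the deletion has no detectable effect on import under these conditions.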